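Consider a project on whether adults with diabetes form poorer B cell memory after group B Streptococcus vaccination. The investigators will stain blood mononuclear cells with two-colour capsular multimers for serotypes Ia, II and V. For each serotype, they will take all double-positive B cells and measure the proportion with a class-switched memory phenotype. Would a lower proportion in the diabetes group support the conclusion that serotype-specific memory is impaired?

It would not as planned, because a phenotype describes whichever cells enter the gate. With these sialylated probes, the double-positives include a substantial population binding several serotypes, partly through Siglecs and especially Siglec-9. Neither lineage markers nor a second colour removes it. If its size differs between groups, the memory proportion could differ even when specific responses are identical.

The essential correction is to define each serotype's cells by their two assigned fluorochromes and the absence of every other probe colour. Multi-serotype cells are reported on their own. To reduce their number, apply anti-Siglec-9 at 10 µg/mL after Fc blocking and surface staining, before a 30-minute incubation on ice with 2.5 µg/mL multimers. Any that persist might reflect other receptors, or recognition of a shared contaminant or epitope.

Since the stricter gate already omits these cells, blocking may or may not alter the specific counts. Unblocked, isotype-treated (10 µg/mL) and blocked portions of a single specimen will show which. The investigators should make that comparison, block both groups identically, and measure memory only within the exact-pair populations.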